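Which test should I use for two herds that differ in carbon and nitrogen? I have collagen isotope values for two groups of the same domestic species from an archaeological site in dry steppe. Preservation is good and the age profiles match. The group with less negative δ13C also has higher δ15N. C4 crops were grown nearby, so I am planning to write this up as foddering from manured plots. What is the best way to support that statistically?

Most people would first run a t-test on δ15N and perhaps correlate it with δ13C. Both test against zero, but the difference expected without manure may well be above zero. Uncultivated C4 herbs can be richer in nitrogen-15 than the C3 herbs they grow among, so free grazing can make both tests significant. You need to test against what that grazing predicts.

1. Get a value for D, the wild C4 minus C3 difference in δ15N. Pair plants within unmanured sites to keep climate out of it, and weight them by probable consumption. For vegetation resembling semi-arid northern China's, 2.3‰ is a reasonable placeholder. Species choice matters a lot: think roughly 1‰ for a foxtail grass and up to 5‰ for a nitrogen-rich forb. Run that whole range, plus zero and a negative value.

2. Turn each herd's δ13C into a C4 fraction, f, with a two-source mixing model that allows for the diet-to-collagen shift. If nitrogen concentration differs between C4 forage (N4) and C3 forage (N3), swap f for f × N4 / (f × N4 + (1 − f) × N3).

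3. Work out D × (f2 − f1). Herds 60 percentage points apart would differ by about 1.4‰ at the placeholder value. Your animals are comparable, so trophic enrichment drops out.

4. Take that amount off your observed gap. Build an interval by repeatedly drawing D, the diets and the herd means from their uncertainty distributions. Don't trust a handful of leaves, since a single species can scatter by several per mil across a region.

5. If the interval includes zero, write that wild forage can account for the pattern, without claiming to have disproved foddering. If it is clearly positive, discuss manuring along with arid or dung-enriched grazing and physiology.

Results on this offset are inconsistent, and it can shrink or reverse. Perennial C4 pasture in particular needs separate measurements. See whether wild herbivores of the same date give a similar D, as their slope of δ15N against f, and whether charred crops actually look manured.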